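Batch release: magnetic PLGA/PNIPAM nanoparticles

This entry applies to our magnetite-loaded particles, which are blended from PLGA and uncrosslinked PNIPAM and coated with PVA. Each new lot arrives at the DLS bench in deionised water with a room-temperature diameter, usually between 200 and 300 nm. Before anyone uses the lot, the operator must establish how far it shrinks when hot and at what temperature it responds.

How quickly these particles cross their transition determines how small they become. Long holds in water do not undo this, so slow warming can make a good lot look inactive.

1. Use the same concentration for every lot, because any free PNIPAM forms bigger globules when concentrated.
2. Collect five baseline readings at 25 °C. Inspect the volume distribution, since peaks at 10–25 nm suggest free polymer.
3. **Drive straight to 60 °C at no less than 10 °C/min.** Stops along the way can mask most of the response.
4. Allow 30 seconds for settling, longer if values drift, then collect five readings. For saline samples, read promptly and add a water control, because aggregation may last hours.
5. Cool to 25 °C and cycle three to five times to establish reversibility.
6. Log 100 × (1 − hot diameter/cold diameter) with achieved rate, weighting, medium and time since heating, so lots can be compared.
7. Find the transition separately, stepping degree by degree from 30 to 36 °C, then to 38, 40 and 60 °C, because a jump cannot resolve it.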